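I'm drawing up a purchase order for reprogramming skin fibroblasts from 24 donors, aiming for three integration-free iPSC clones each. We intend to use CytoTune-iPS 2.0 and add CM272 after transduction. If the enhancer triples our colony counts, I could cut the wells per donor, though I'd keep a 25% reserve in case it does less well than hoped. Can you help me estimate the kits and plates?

Cost this as Sendai alone and strike CM272 from the order. The threefold gain belongs to inducible lentivirus. Human fibroblasts treated with the drug after Sendai transduction produce no colonies, and no reserve can cover that.

Multiply your normal wells per donor by 24, add your usual allowance for repeats, and calculate kits from the total cells to be transduced. If you want the drug, price episomal plasmids instead, with CM272 added after transfection.

Is either budget sure to deliver? Individual donors vary, but you can rely on Sendai being efficient without CM272, and on the drug being a useful enhancer with plasmids. The plasmid dose needs working out: 200 nM for 48 hours is borrowed from the lentiviral protocol, so try it first and adjust according to your colony counts. It also isn't established that this route yields more than untreated Sendai, so don't book any savings from switching.

I would submit the order for standard Sendai runs at your full usual well count.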